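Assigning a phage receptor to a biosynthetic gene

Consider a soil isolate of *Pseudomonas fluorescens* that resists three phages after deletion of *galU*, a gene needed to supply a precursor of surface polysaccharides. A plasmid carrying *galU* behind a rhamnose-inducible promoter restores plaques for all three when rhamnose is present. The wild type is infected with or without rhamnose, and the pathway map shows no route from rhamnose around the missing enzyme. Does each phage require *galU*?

These observations do not yet establish complementation. An inducing sugar can suppress a metabolic defect by itself, sometimes by a route that no map predicts. It can also restore infection without measurable polysaccharide recovery, perhaps because phages need little receptor.

The deciding control is the mutant carrying empty vector, grown with rhamnose. Plate it beside the wild type and the complemented mutant, and repeat all three without rhamnose. For each phage, divide the titer on each strain by the wild-type titer on the same medium.

If the control remains resistant while the complemented strain becomes sensitive, credit *galU*. If the control recovers partly, credit only the further gain. If both recover equally, repeat the experiment using the native promoter or a non-sugar inducer. The deletion may still cause resistance, but only on certain media.

Evidence for such rescue is narrow, and this species and sugar need their own test. Until then, report that plaques returned with plasmid and rhamnose, and that rhamnose alone has not been ruled out.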